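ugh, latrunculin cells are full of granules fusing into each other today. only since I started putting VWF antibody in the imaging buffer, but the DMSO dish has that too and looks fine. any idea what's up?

My bet is the antibody and latrunculin together. Anti-VWF can crosslink VWF as soon as the pore opens, making it harder to expel. DMSO cells still have actin rings to squeeze it out, but latrunculin cells don't, so it stays trapped. That probably stalls clathrin-mediated membrane retrieval, leaving fusion machinery on the opened granule so that its neighbours fuse into it. Losing actin alone can leave granules open for minutes without extra merging, and antibody alone does little. A normal DMSO dish therefore doesn't clear the antibody.

The quickest check is four dishes on the same day: DMSO and latrunculin, each with and without antibody, using the same drug aliquot and stimulus. Add latrunculin with matched nonimmune IgG if you can spare a fifth. Score with a label that doesn't depend on the antibody, such as VWF-GFP, or fix and stain them all afterwards.

- If it only happens with latrunculin plus anti-VWF, it's the crosslinking. Leave the antibody out and stain after fixation. If you need a live marker of fusion, use the brightening of VWF-GFP or entry of a fluorescent dextran. A monovalent Fab or much less antibody may also work, but check either against an antibody-free dish, with latrunculin in both.
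- If the control IgG does it too, suspect something in the antibody stocks, such as azide. Use a preservative-free preparation or pass it through a desalting spin column into imaging buffer.
- If latrunculin does it without antibody, the drug may be hitting harder than before, or the antibody just made existing events easier to see. Check the buffer pH too, since strongly acidic medium also traps VWF. Look back at your old movies, then try a fresh aliquot at your usual dose, a half and a quarter. Check with phalloidin that the rings are still gone, and that the cells stay spread.

Keep today's movies, but don't pool them with the earlier ones or count this as an effect of latrunculin alone. If you need usable data next session, go back to your old buffer, and count merging events as a fraction of all fusions so that extra secretion doesn't fool you.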